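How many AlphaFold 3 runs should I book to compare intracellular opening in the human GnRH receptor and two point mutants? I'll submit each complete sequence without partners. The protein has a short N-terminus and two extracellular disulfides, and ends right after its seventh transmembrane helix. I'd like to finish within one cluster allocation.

With complete sequences, first ask whether the "alone" condition brings its own stand-in for a partner, since an internal supply can mimic an addition. Snail ganglia, for instance, make enough nitric oxide to mask the effect of adding more. In AlphaFold 3, a disordered C-terminal tail can occupy the G protein cavity and probably prop it open, which would mean budgeting for truncated runs too.

That requires a tail, and your receptor has none. Book 60 runs on the complete sequences: 20 seeds per variant, with five models each. Plot two intracellular distances against each other, mark experimental active and inactive receptor structures, and take any shifts as hypotheses for signalling assays.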